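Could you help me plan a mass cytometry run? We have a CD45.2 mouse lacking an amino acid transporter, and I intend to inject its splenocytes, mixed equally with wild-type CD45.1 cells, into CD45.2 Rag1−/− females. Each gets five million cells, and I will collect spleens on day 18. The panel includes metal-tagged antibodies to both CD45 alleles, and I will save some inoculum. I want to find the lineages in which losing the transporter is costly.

A quick comparison with the inoculum could blame the transporter for a CD8+ deficit that normal CD45.2 cells also show. Whatever the instrument, CD45.1 CD8+ cells may lead two- to tenfold without any shift in CD4+ or B cells.

Add recipients given wild-type littermate CD45.2 cells plus your CD45.1 pool, matching hosts, sex, dose and harvest. Within each lineage, compute log2(output ratio/input ratio) per mouse, with CD45.2 as numerator. Report the knockout mean minus the littermate mean, with its confidence interval. The bias is variable and thinly documented, so measure it every run.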